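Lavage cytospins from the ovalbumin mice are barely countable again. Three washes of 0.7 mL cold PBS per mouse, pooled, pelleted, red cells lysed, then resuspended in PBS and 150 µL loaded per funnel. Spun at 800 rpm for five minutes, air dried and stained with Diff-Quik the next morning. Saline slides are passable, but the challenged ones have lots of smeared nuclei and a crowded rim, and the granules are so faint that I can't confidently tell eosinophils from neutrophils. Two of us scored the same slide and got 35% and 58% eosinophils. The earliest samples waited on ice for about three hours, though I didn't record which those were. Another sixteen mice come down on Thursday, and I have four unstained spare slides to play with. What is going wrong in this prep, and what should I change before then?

My best bet is overloaded slides, with fragile cells rupturing in protein-free PBS. Challenged mice yield many more cells, so a fixed volume crowds their slides, and the wait on ice won't have helped. Faint granules are probably a separate staining problem.

For Thursday:

1. Count each sample and load about 50,000 cells in 150 µL of PBS with 1% BSA.
2. Process in batches within an hour, recording times. Lyse only visibly bloody pellets, for a minute, then wash.
3. Spin at 500 rpm for five minutes with low acceleration, making duplicates. Check the first challenged slide before loading the rest.
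4. Dry quickly under a fan and fix in fresh methanol the same day.

Meanwhile, stain two spares with fresh reagents, one as usual and one with double the eosin time and half the blue. Refine on the other two. If granules appear, you have your staining schedule, though smearing will remain. Otherwise, try May-Grünwald Giemsa on Thursday's duplicates.

Both cell types can have ring nuclei in mice, so agree on criteria: pink-orange granules for eosinophils, nearly colourless cytoplasm for neutrophils. Count 400 intact cells blind, aiming to agree within about five percentage points. As backup, stain leftover cells that day for flow, where eosinophils are Siglec-F positive and CD11c low, and neutrophils are Ly6G high.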